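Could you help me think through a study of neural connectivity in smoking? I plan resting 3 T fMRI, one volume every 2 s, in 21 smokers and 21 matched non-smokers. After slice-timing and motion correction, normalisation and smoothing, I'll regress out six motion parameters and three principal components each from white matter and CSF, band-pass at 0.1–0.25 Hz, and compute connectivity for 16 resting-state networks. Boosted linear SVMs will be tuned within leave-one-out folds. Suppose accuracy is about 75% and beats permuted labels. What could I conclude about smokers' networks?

You could conclude that something in the 0.1–0.25 Hz signal distinguishes these smokers from the controls, but you couldn't attribute it to neural connectivity. Differences in breathing and heartbeat could produce the same result.

The haemodynamic response is slow, so most neurally driven resting BOLD power lies below about 0.1 Hz. Some persists at higher frequencies, but your filter discards the strongest part. Meanwhile, sampling every 2 s puts your Nyquist limit at 0.25 Hz. Breathing at 12–20 breaths per minute is 0.2–0.33 Hz, so it either falls directly in your band or aliases into it. The pulse can alias there too: 72 beats per minute appears at 0.2 Hz.

If these fluctuations were alike in both groups, they would mostly just reduce accuracy. However, nicotine raises heart rate, and smoking can alter breathing and vascular tone, so they may well track your labels. They also produce correlations across distant regions, which look like connectivity. Your motion, white matter and CSF regressors will remove some of this, but pulsation varies in phase and size across the brain, and the remainder could plausibly support 75% accuracy, which is only about 32 of 42 people.

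Tuning within folds protects against overfitting, and permutation shows that the association is unlikely to be chance. A real physiological difference would pass both checks.

I would record a respiratory belt and pulse trace, model them with RETROICOR and respiratory-volume and heart-rate regressors, and standardise the time since the last cigarette. Make 0.01–0.1 Hz the primary band, and use faster multiband sampling if the higher frequencies are your real interest. Then test how well the physiological recordings and motion alone classify the groups. If connectivity still predicts smoking after correction, and adds to what those measures predict, you would have a reasonable case for a network difference.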